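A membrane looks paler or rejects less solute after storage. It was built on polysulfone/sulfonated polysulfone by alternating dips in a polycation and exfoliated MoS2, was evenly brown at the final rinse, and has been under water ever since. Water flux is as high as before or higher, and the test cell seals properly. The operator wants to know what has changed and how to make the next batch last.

Check for detachment before blaming oxidation. Hold the storage jar to the light and look for thin brown film, then examine the membrane for bare patches. Electrostatic attraction may be too weak to retain a coating that has always been wet, and removing oxygen from the water will not cure that.

For the next batch, finish rinsing, heat at 60 °C for 10 minutes and then immerse. Avoid drying to completion, which leaves the support poorly permeable. Stay near nine bilayers, since films begin to delaminate beyond about twelve.

Accept some reduction in permeability, roughly 20 percent with a size-matched nanosheet polycation and 40 percent with free PDDA. If yours is larger, compare volume/(area × time × pressure) for dried and undried pieces, both coated and bare. A shared loss points to the support, while an extra loss in coated pieces suggests restacking.

This remedy rests on visual observation of one support type at one drying setting. Confirm it by measuring steady-state polyethylene glycol rejection before and after storage, and use the gentlest drying that keeps the film on.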